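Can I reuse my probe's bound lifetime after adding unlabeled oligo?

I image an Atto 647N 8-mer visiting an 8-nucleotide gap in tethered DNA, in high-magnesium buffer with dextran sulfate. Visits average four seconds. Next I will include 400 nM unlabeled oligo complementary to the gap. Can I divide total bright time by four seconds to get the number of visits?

Best answer: Remeasure the lifetime, or you may undercount visits. Besides occupying empty gaps, a complementary oligo at 100–600 nM can markedly shorten a bound probe's stay, even without a designed toehold. Expect dwell time to fall along with total binding.

Titrate matched and single-mismatch oligos separately, including zero. At each concentration C, count visits and fit the mean dwell τ, then try 1/τ = 1/τ₀ + kC. The mismatch should suppress binding much less. Results differ between labs, so check your own curve, and keep four seconds only if it stays flat.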